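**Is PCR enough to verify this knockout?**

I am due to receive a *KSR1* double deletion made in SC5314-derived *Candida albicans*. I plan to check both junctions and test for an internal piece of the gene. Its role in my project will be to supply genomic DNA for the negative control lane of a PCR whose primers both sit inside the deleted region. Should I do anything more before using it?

Your planned confirmation is enough.

Nulls of this gene in this background can carry loss of heterozygosity across most of the chromosome, which deletion PCR does not detect. That matters when someone wants to claim that the parent can live without the gene, or that the deletion causes a phenotype. For those claims, the null has to be sequenced alongside its parent.

You, however, are using the strain as a source of DNA that lacks your target. Once both copies are gone, loss of heterozygosity cannot bring that sequence back, so it has no bearing on what your control lane is meant to show.

Confirm the two junctions, and check that the internal fragment amplifies from wild-type DNA but not from the null. Amplify an unrelated locus from the same null preparation too, so that you know an empty lane is not due to degraded or inhibitory DNA. With those ordinary checks passed, use it as your negative control without sequencing the genome.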